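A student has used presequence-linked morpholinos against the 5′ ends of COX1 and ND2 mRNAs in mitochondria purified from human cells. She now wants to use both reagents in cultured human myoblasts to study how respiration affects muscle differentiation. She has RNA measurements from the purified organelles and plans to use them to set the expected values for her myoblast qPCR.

**1. Can the organelle measurements supply those values?**

They cannot, because silencing leaves mRNA levels unchanged in isolated mitochondria. In cultured human cells, a COX1 blocker can cause a fast, large loss of its transcript without cleaving it. She should sample within 48 hours and compute 2^(−ΔΔCt) against nuclear and several untargeted mitochondrial references. A decrease against both, with steady mitochondrial DNA, indicates selective depletion.

**2. Would depletion prove that untranslated COX1 mRNA is degraded?**

No, degradation would need half-life measurements. Impaired translation is the suggested cause, since an internal-site morpholino spares both synthesis and RNA. However, laboratories disagree, without a known reason, on whether ribosome inhibitors decrease, increase or preserve this message. The pattern may not hold in myoblasts, so she should test an internal morpholino and thiamphenicol there, measuring synthesis and RNA.

**3. If ND2 mRNA stays level, has that reagent failed?**

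It may have worked well, because transcripts differ in their responses. She must measure each separately and judge silencing by labeling newly synthesized mitochondrial proteins under emetine.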